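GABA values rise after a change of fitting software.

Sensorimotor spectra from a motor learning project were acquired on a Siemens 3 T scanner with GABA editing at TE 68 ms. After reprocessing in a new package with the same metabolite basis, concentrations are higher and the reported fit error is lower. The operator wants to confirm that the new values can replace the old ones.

Plot each package's mean GABA component over the mean spectrum and see whether it spreads across 3.2 ppm. Without macromolecules in the basis, GABA can broaden to swallow both their signal and an unrelated feature there. Fit error then falls, while estimates probably run high and follow individual differences less well. Keep the fit whose GABA stays at 3.0 ppm with no baseline rise beneath it, even if residual peaks remain. In a large sample, also check that its water-referenced values, before tissue correction, track grey matter fraction at least as well.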